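A rising count of lectin-stained microglia is easily mistaken for cell division. In mixed rat brain cultures, however, the lectin IB4 lights up round, activated cells and can leave branched ones lost in the background. Cells need only change state to join the count. Whenever a detector favours one form of its target, a difference in form can pass for a difference in quantity.

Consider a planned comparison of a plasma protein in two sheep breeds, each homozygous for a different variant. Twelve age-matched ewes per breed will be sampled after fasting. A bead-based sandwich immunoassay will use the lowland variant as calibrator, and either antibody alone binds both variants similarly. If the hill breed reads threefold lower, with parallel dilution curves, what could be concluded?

The antibody pair corresponds to the lectin, and the two variants to the round and branched cells. Since breed and variant change together, a weak response to the hill variant would look exactly like a low plasma concentration. One might then seek a physiological explanation for a deficit that doesn't exist.

In sandwich ELISA, one variant can be misread about fourfold against another's standard even when the separate antibodies bind both alike, possibly because capture disturbs the second binding site. Parallel curves cannot exclude this. Beads also require detection of captured protein, so the bias is worth suspecting, though its presence and size need testing.

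Purify each variant from the appropriate plasma and measure its concentration independently. Run both in plasma depleted of the protein, and divide apparent by known concentration. Unless both ratios are acceptably close to one, calibrate each breed with its own variant before claiming any difference.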